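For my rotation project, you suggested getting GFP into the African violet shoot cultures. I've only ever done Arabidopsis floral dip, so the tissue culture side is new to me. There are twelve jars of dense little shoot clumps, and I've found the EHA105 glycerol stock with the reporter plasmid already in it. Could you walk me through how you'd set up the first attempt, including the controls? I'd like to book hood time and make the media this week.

I'd use leaf pieces. First check the plasmid's bacterial and plant markers, and streak EHA105 on selection at 28°C.

Make MS with 3% sucrose, 0.8% agar, 1 mg/L BA and 0.1 mg/L NAA, pH 5.8. After autoclaving, add 100 µM acetosyringone for co-culture plates, or 300 mg/L timentin plus selection (try 50 mg/L kanamycin for nptII).

Resuspend an overnight culture to OD600 0.5 in liquid MS with acetosyringone. Dip 60 cut leaves for 15 minutes, blot well and co-culture for three dark days at 22°C. Move to selection at 25°C in light, transferring fortnightly.

Include uninoculated pieces with and without selection, and inoculated pieces without, all on timentin. Check GFP after a week and expect shoots in two to three months.

If you later try whole clumps, compare three and six days of co-culture on barely damp filter paper without agar, which limits bacterial overgrowth. Impatiens bud clusters need about six, but violets may not.

Book two sessions three days apart, and keep half the jars as stock.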